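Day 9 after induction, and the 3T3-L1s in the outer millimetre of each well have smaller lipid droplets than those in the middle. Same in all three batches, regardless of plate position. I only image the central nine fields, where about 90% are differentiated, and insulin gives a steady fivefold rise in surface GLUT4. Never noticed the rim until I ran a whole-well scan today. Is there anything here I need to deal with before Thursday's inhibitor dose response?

No, go ahead with Thursday's experiment. Smaller droplets in a thin rim are common, probably because cells near the wall settle at a different density and experience different medium depth and flow during feeds. The pattern is the same across batches and plate positions, and you aren't measuring those cells. With 90% differentiation and a steady fivefold insulin response in the fields you do image, the assay is working well.

Keep your seeding, feeding and nine field positions as they are. When setting up the dose response, match the DMSO in every well and include basal and insulin vehicle controls on each plate. It's also worth overlaying the field positions on today's scan to see how much clearance the corner fields have, since that will be useful if you ever switch to a lower magnification or smaller wells.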